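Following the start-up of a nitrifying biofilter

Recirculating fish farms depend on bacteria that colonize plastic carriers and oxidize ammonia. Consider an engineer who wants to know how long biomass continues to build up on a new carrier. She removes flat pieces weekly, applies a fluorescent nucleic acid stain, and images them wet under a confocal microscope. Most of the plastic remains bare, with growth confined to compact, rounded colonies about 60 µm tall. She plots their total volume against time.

The telling detail is that the cells are packed into compact colonies. However bare the surrounding plastic, dye must still reach the middle of each one. If only the rim lights up, voxel counting omits the core, and the omitted share increases as the colony grows. A severalfold gain in cells can then look like a plateau in every replicate.

A sound measurement starts with the oldest carriers. Increase dye concentration or incubation until colony centres gain no more brightness, using sterile plastic to monitor background. At every sampling, view the largest colonies in XZ and YZ, since a projection lays the bright cap over any dark centre.

Each sampled carrier must also supply an independent measure. Cut it in two before staining and image one part. Sonicate the other for about three minutes in filtered, dechlorinated water, scrape and rinse it, and combine the liquids. Flow cytometry with SYBR Green I gives total cells, and including propidium iodide distinguishes intact cells. Total ATP minus ATP passing a 0.1 µm filter gives intracellular ATP. Two formulas put the results on an area basis:

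Cells or ATP per area = concentration × pooled volume ÷ sampled area.

Biovolume per area = foreground voxels × voxel volume ÷ imaged area.

When colonies appear hollow, biovolume is a lower bound. Fill their outlines in every slice, recalculate, and present both figures. If the image curve flattens while counts and ATP climb, let the latter define the trend and use the microscopy to describe structure. Coverage and maximum height are unreliable replacements.

Dark centres do not prove that dye was excluded, because light attenuates with depth and some colonies contain cavities. Stronger staining and filling therefore need checking against counts from the carriers concerned. Counts have their own errors, including undispersed clumps, sonication damage, and extracellular DNA. No fixed multiplier can repair biovolume, since cells and matrix can change independently.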